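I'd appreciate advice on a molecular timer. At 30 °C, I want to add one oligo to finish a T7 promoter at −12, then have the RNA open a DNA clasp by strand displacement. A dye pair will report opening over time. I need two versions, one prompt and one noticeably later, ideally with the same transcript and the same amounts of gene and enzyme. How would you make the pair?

Change which strand the oligo completes. The two layouts may look interchangeable, but a non-template nick transcribes more slowly than a template nick, and the displacement takes about twice as long.

For the prompt timer, use a full-length non-template strand and let the oligo fill in the upstream template strand. For the late timer, use a full-length template strand and let the oligo fill in the non-template strand. Keep both junctions at −12 and add each activator in a one-to-one ratio with its gene.

Calibrate them side by side with one polymerase batch, including an intact promoter and each gene without activator. Measure when the signal starts rising and when it reaches halfway. Final brightness cannot distinguish the timers once all the clasps are open. Your actual times will depend on your loads, and you should recalibrate if you move to 37 °C, where even the order is not assured.

Should the two coincide, lower the late timer's gene concentration. Start with the template nick for prompt opening and the non-template nick for late opening.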